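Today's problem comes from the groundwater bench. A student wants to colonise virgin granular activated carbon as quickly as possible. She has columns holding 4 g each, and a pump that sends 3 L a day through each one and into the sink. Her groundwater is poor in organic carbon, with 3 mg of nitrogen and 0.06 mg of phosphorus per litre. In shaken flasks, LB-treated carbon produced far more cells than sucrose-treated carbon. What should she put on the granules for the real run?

Notice that the water goes into the sink. Unlike her flasks, those columns continually receive fresh minerals. Multiply concentration by flow by time, then divide by dry mass. By day eight, each gram has been offered 18 mg nitrogen and 0.36 mg phosphorus. A preload of 24 mg sucrose needs roughly 1.2 and 0.26 mg. So she should adsorb that much sucrose per gram, expect perhaps several times LB's biofilm, and harvest near day eight, before it declines. Few waters have been examined, so she should confirm this with a parallel LB column.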